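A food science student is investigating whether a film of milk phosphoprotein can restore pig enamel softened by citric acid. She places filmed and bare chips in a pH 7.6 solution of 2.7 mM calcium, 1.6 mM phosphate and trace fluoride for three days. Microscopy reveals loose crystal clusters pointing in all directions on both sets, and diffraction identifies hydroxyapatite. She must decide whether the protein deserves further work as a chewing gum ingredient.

She should retest in artificial saliva, refreshed daily for about six days, before deciding.

Question 1: Why is her present result inconclusive?

Answer: Her solution is strongly supersaturated, so mineral probably forms unaided and gathers on every chip. This can mask a protein that is able to guide growth. Neither a little fluoride nor the aligned enamel underneath guarantees an ordered layer.

Question 2: How can she tell whether the new medium is suitable?

Answer: Kept without chips for 24 hours at 37 °C, it should show no sediment or rise in extinction at 405 nm. Bare chips and chips filmed with dephosphorylated protein should pick up little mineral. These checks matter because the approach has only narrow laboratory support and may not transfer directly to milk proteins.

Question 3: What would justify keeping the protein?

Answer: Cross-sections should reveal aligned crystals growing out of the enamel only on phosphoprotein-treated chips. Their nanoindentation hardness recovery, (treated − etched)/(sound − etched), should also clearly exceed that of the controls. Identifying hydroxyapatite is insufficient, since loose clusters can be the same mineral.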